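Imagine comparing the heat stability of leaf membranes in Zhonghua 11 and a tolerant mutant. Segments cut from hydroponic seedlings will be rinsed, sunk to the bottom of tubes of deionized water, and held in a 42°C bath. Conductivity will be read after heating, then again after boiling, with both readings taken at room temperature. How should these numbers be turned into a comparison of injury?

Damaged membranes release ions, so the first reading reflects injury, while boiling releases the total available. Their ratio corrects for the amount of tissue. Air humidity complicates heat comparisons when rice shoots spend days in hot air and dry out, favoring lines that conserve water. These segments are underwater throughout, so humidity plays no part. Subtract a water blank from both readings, calculate 100 × first reading/boiled reading, and include unheated tubes for each genotype. Run the bath as planned, and conclude that the line with the smaller rise in leakage has the more heat-stable membranes.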